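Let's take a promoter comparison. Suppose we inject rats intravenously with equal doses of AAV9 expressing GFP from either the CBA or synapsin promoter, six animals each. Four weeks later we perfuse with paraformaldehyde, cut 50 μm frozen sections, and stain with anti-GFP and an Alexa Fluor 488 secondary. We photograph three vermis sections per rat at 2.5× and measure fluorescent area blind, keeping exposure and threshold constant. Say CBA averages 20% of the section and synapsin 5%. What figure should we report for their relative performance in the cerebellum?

Your measurement counts pixels bright enough to pass a threshold. That approach works best as a stand-in for cell number in thin, uniform material, where cells are similar in size, rarely overlap and stand out from the background. The cerebellum only partly fits, so it is worth checking which departures matter.

Fixed brain has some green autofluorescence, and antibodies can bind nonspecifically. However, both groups receive the same processing, exposure and threshold, so background should add a similar area to each and pull the ratio towards one. If it occupied 1% of the section, the corrected ratio would be 19 to 4, or about 4.8. It would have to reach 2.5%, half the synapsin signal, to make the ratio sevenfold. That is unlikely in perfused tissue with antibody-enhanced GFP and a sensible threshold, and shared background cannot create CBA's advantage.

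Cell geometry matters more for the wording. A Purkinje cell fills a large dendritic fan with GFP, whereas a granule cell contributes very little area, and labelled structures overlap within 50 μm sections. CBA can also drive expression in glia, while synapsin is largely neuronal. Dim cells drop below the threshold, and bright ones count no more for being brighter. These effects could substantially separate area from cell number or GFP per cell, but labelled dendrites and glia are real expression, so they don't invalidate a comparison of coverage.

I would report that CBA gave about fourfold greater GFP-positive area than synapsin in the cerebellar vermis, 20% versus 5%, four weeks after equal intravenous doses of AAV9. Calculate the interval from the six animal means per group. Keep the words "GFP-positive area" attached to the figure, since it doesn't measure promoter strength or the number of transduced neurons.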